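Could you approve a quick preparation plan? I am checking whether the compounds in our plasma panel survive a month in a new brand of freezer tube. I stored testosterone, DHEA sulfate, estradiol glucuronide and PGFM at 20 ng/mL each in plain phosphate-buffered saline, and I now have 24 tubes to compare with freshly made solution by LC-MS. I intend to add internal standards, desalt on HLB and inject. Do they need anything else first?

No, go ahead as planned. Extra treatment matters in plasma, where precipitating proteins can take bound analytes with them and a short proteinase K digestion beforehand improves recovery. Your compounds are in plain saline buffer, so there is no protein to bind them and nothing to digest or precipitate.

Add the standards, load onto conditioned HLB, rinse with water followed by 5% acetonitrile, and elute with acetonitrile. Process the fresh solution in the same batch, and express each stored result as a percentage of the fresh value.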